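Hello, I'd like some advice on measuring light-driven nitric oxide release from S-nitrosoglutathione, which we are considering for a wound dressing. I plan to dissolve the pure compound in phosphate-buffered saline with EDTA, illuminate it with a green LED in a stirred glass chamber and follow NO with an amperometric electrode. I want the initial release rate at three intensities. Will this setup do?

Your trace will arise from direct photochemistry. The compound absorbs light and releases NO, which crosses the electrode membrane and is oxidized to give a current. That current follows the dissolved NO concentration, so its early slope estimates the release rate before losses become important.

Buffer choice needs more thought when the readout is DAF-FM fluorescence in living hTERT-RPE cells. There, red light gives a rise with pyruvate, no detectable change without substrate and a fall with succinate, so one includes 8 mM sodium pyruvate and tests other fuels beside it. Your chamber holds a pure compound in solution, with no metabolism to feed and no intracellular dye, so that concern doesn't apply.

Calibrate the electrode at your working temperature, and prepare the compound fresh and away from light. Record a dark trace for spontaneous release and an illuminated buffer blank for light or heat effects on the probe. Then measure replicate initial slopes at each intensity and correct for those backgrounds. Go ahead with the buffer you have.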